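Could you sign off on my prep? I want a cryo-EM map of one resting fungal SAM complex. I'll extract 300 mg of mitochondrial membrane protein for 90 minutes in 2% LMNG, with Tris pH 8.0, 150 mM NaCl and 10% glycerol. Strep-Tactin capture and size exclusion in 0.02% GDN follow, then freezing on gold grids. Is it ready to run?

Look at the hours your protein will spend outside its bilayer, in a buffer chosen to disturb as few contacts as possible. Conditions that gentle also tolerate new contacts, so surfaces left accessible by extraction can bind the same surfaces on another copy.

SAM does this through the edge strands of its barrel, forming inverted dimers with open lateral gates. A lone resting complex can be open or closed, but in a pair you couldn't tell natural opening from opening imposed by the partner. Removing the dimers on the column or during classification would cost you protein or particles.

So make one change: add 200 mM arginine to the extraction, wash and elution buffers, and recheck each pH. It shifts SAM toward single complexes, probably because it weakens nonspecific sticking. Have it there before the LMNG goes in, since it isn't known to separate pairs that have already formed. Your size-exclusion buffer can stay as it is.

Carry a small portion through without arginine and run both on blue-native PAGE, including the final concentrates. Confirm by SDS-PAGE that every subunit remains, and watch for leftover dimers in your two-dimensional classes.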